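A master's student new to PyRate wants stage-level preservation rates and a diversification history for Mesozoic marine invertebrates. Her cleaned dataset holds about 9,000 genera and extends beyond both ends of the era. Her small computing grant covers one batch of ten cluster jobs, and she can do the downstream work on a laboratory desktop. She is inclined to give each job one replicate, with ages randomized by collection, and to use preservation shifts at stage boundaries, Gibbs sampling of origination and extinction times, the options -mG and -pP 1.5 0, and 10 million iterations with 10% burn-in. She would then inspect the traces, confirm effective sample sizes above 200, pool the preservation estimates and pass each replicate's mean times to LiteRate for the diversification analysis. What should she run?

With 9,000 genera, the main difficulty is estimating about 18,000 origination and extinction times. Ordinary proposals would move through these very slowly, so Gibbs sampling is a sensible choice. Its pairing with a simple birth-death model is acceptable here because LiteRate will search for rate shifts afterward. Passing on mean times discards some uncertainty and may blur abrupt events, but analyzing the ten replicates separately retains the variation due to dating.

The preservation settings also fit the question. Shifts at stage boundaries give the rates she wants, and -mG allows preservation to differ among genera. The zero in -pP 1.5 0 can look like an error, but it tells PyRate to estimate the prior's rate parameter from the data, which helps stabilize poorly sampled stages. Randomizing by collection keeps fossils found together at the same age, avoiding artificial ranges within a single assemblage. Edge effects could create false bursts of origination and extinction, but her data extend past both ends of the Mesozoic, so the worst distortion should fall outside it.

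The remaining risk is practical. With only one batch, could a run pass her checks and still be unusable? Traces and effective sample sizes describe only the region a chain has visited, so a stuck chain can look healthy. That argues for caution about optional complexity, but does not identify a troublesome setting. That part had to be found experimentally: on some large datasets, Gibbs sampling with -mG gives stable-looking replicates with very different preservation rates. Poor mixing is the suggested cause, and evidence on its frequency is thin. Comparing replicates could reveal it, but only after her grant was spent.

She should run the ten Gibbs replicates without -mG and keep the other settings, timing a brief desktop run first to confirm that they fit the allocation. Before pooling, she should overlay their preservation rates stage by stage and treat large disagreement as suspected nonconvergence. Each replicate's mean times can then go to LiteRate, and her report should state that preservation differences among genera were not modeled.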